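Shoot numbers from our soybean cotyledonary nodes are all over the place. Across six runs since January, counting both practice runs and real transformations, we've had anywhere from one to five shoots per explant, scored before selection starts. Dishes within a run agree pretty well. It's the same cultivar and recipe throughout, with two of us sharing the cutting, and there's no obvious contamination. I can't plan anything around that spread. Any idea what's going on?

My first suspect is that you're pooling two different treatments. If practice runs skip inoculation and co-cultivation, those explants miss a soak, several days on another medium and the bacteria themselves, which can move shoot numbers either way. List the six runs by practice or real, cutter, seed lot and seedling age. If the counts split by run type, plan from the real transformations only.

Next comes cutting, especially if you take turns by run. Leaving the axillary bud gives one or two dominant shoots, while cutting too deep removes the cells that form the cluster. Agree on one method under a dissecting scope, keeping 3 to 5 mm of hypocotyl, removing the bud and making about ten shallow strokes across the node. If you both cut in every run, the agreement between dishes largely clears you.

After that, I'd look at seedlings and medium batches. Soybean seed loses vigour quickly, and long chlorine gas treatments can make that worse, so use one lot stored cool and dry, fix the sterilisation time and pick seedlings at the same stage. Make fresh BAP stock too, since a precipitated stock shifts a whole run.

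If the records don't settle it, do one run with a single seed batch and pour of medium. Each of you cuts explants for three treatments: direct plating, mock inoculation with co-cultivation, and full inoculation. Use three dishes of six per person per treatment, with the same antibiotics and no selection. Score coded dishes on day 14 using an agreed minimum shoot size. A difference between direct and mock points to handling, and one between mock and full points to the bacteria. If everything agrees, compare seed lots and medium batches next.

Meanwhile, budget on your poorest real transformation and include two reference dishes in every run. Also record the percentage of explants forming a bud cluster, which is usually more useful for planning because the early large shoots are rarely transgenic.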